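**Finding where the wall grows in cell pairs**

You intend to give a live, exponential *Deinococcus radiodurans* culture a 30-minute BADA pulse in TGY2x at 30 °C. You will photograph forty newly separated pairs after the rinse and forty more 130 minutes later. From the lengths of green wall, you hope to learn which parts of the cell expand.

**Symptom to expect:** Growth may seem confined to the outer wall.

**Problem:** BADA can leave septa unlabeled under these conditions, yet that wall expands too. Measuring only green misses its contribution.

**Remedy:** Halfway through the pulse, add 15 µM Nile Red to show membranes, including septa. Rinse, then view each channel separately. Start with pairs that have fully green outlines and red-only septa. Compare green and red-only lengths across your two samples, omitting septa built in between. This workable comparison has not been shown to beat other methods. Read longer red-only stretches as expansion of septal wall.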